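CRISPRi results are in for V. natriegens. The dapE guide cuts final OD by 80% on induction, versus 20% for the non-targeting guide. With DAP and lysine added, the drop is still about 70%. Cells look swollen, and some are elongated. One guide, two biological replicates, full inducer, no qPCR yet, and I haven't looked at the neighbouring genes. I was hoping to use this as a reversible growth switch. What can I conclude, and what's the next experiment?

You have a guide-dependent growth defect, but can't yet attribute it to dapE or call it reversible. Swelling fits a cell wall defect. A drop of 70% versus 80% with two replicates isn't convincing rescue, but that doesn't rule out an on-target effect.

I'd consider these explanations:

- The knockdown may be working as intended. Added DAP doesn't appear to rescue loss of DAP synthesis in V. natriegens, possibly because it gets in poorly, though that is unproven. Try 0.3, 1 and 3 mM from the start of induction, checking that your stock contains the meso isomer, but don't count on more helping.
- The guide may silence cotranscribed genes. Look at the neighbourhood today, since polarity could mean choosing another target.
- It may hit an essential gene elsewhere. Search for seed matches beside a PAM and build two independent guides.
- Full induction is probably adding toxicity, given the control's 20% drop. Titrate down until that control grows normally.

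The most informative next experiment is complementation with a guide-resistant dapE copy. Run growth curves in triplicate across an inducer series, with and without DAP, including empty-vector and non-targeting controls. Rescue by the gene but not DAP confirms the target and points to uptake. If complementation fails, the same defect with new guides suggests polarity, while a defect unique to this guide suggests an off-target effect.

Also wash out the inducer after one, two and four hours and count colonies, checking that survivors still respond. DAP starvation tends to lyse cells, and added DAP is unlikely to protect them, so if viability falls, target an amino acid pathway such as leucine synthesis in minimal medium for a gentler pause.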